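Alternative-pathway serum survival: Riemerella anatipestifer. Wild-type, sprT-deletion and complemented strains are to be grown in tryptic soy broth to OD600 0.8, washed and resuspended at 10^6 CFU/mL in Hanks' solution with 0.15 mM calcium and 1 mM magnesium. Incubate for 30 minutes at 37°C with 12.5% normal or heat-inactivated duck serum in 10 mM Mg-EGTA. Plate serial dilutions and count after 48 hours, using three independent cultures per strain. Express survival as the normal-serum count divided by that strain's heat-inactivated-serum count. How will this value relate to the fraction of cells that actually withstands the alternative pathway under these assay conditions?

Let's put the two tubes side by side. Both contain the same culture, serum concentration and Mg-EGTA, and the intended difference is active complement.

Could the chelator kill cells by stripping calcium from the outer membrane, particularly in the mutant? EGTA binds magnesium weakly, so we retain millimolar free magnesium to stabilise that membrane, and substantial killing in 30 minutes is unlikely. Any independent toxicity also cancels: if 80% survive the chelator and half of those survive complement, we calculate 0.4 divided by 0.8, correctly giving 0.5. Sensitisation to complement would not cancel, but it belongs to susceptibility under these conditions.

We should also ask whether growth inflates the denominator. A twofold error would require a whole extra doubling in the heated serum. Freshly washed cells in dilute, chelated serum are unlikely to manage that in half an hour, and whatever growth is shared between the tubes cancels.

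So we expect the ratio to approximate well the fraction withstanding the alternative pathway in this assay, with no large systematic bias. Because each strain has its own denominator, lower survival in the deletion mutant, restored by complementation, would indicate that sprT contributes to resistance.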